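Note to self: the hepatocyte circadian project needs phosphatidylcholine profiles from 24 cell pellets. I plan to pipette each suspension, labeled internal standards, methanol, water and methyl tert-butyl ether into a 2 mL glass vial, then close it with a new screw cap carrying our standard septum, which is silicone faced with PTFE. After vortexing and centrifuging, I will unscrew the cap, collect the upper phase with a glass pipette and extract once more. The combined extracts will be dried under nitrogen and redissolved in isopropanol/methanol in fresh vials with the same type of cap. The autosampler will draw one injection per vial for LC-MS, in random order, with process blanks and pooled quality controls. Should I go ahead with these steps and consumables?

The consumable most worth examining is the septum, because MTBE swells silicone and can extract siloxanes that contaminate spectra and suppress ionisation. That requires a route to the silicone. In your procedure, the solvent meets a new, intact PTFE face for minutes, and you unscrew the cap to add or remove liquid. Nothing punctures the barrier while ether is present.

The autosampler does pierce a septum, but it is a fresh one over isopropanol and methanol, and the only injection is drawn within seconds. There is essentially no time for leaching from the puncture to affect that sample. Your process blanks follow the same route and would show background from either set of caps.

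Capacity also works out. A typical extraction uses about 750 microlitres of MTBE, 225 of methanol and 190 of total aqueous phase, which comes to under 1.2 mL and leaves room to vortex. The ether-rich layer is on top, as you expect. If one pass recovers 80 to 90% of the phosphatidylcholine, two recover about 96 to 99%. A million hepatocytes contain on the order of tens to a hundred micrograms of it, comfortably within the solvent's capacity. MTBE evaporates readily during transfer, but the labeled standards go in first, so losses of volume leave the ratios intact.

Could the run itself create a false rhythm? Twenty-four samples plus blanks and controls, at about twenty minutes each, take roughly twelve hours. Instrument drift over that period could resemble a time-of-day effect if you injected in collection order, but you have randomised the order and included pooled controls to track it. Oxidation of polyunsaturated species should be slight with nitrogen drying and that short a wait in sealed vials, and phosphatidylcholines dissolve well in your final solvent.

None of these possibilities holds up as a reason to alter the method, and I am confident that it suits the measurement. Yes, go ahead with these steps and consumables as planned.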